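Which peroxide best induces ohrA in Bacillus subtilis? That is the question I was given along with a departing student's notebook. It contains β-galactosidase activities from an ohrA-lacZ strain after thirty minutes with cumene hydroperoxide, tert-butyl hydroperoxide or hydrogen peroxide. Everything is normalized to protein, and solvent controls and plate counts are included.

Each peroxide might reduce reporter activity by its own amount, scrambling the order while those controls look fine. My answer should therefore come from ohrA mRNA, measured by quantitative RT-PCR against a stable reference. Whether these doses harm LacZ remains unknown. To find out, I will give ready-made enzyme thirty minutes with each peroxide or solvent, withholding reductant until the assay. I will also treat an operator-deleted fusion and look for activity dropping relative to lacZ mRNA. A loss beyond replicate scatter in either test rules out that treatment's notebook values.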